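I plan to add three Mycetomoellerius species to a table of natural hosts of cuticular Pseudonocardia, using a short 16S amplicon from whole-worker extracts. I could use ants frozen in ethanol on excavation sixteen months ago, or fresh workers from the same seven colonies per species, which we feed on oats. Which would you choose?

DNA decay would worry most people, but frozen ethanol specimens should readily yield a short amplicon. More important is that you are treating everything recovered from a sample as native to one part of it. That promotes hangers-on to constituents, as when trace compounds riding on a pellet of the brain pigment neuromelanin are read as part of its structure.

Your hangers-on would be later colonists and gut residents, and either could put a false host in the table.

Choose the frozen ants. Captive M. zeteki can carry cuticular Pseudonocardia that it lacks in nature, so its relatives are suspect, even though Acromyrmex retains its original strains. Change the extraction too, because some attines house almost indistinguishable Pseudonocardia in the gut. Sequence propleural plates and guts separately, and list a species only if its field plates are consistently positive. If only the fresh workers' plates are positive, report probable laboratory acquisition.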